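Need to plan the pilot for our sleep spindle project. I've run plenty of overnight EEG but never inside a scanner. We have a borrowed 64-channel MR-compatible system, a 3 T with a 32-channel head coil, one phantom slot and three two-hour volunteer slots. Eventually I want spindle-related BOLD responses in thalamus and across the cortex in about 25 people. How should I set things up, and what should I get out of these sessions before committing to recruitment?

Use the phantom to prove the hardware, one volunteer to tune the setup, and two as sleep rehearsals. Your main risk is getting too little N2 sleep with a still head.

First get local safety approval for the exact cap, coil and sequence, including the manufacturer's SAR or B1+rms limits. Synchronise the EEG and scanner clocks, record volume triggers and ECG, and sample at 5 kHz with a 250 Hz low-pass. Run cables straight and immobilise them. Start with 2.5 to 3 mm whole-brain EPI, TR about 2 s and TE 30 ms. Residual gradient artefact falls at the slice repetition frequency and its harmonics, so keep these outside 11 to 16 Hz. Forty single-band slices in 2 s gives 20 Hz. Multiband buys coverage or speed, but can cost thalamic SNR and shift that frequency into the spindle band.

On the phantom, compare EPI, field maps and B1 maps with and without the cap. Check for amplifier saturation and helium pump noise, and ask whether the pump can be paused.

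Cap volunteers before their slots begin. With the first, check coil fit and occipital padding, record EEG outside and inside the scanner, and compare cap-on and cap-off temporal SNR in thalamus and cortex. Leads can dim cortex enough for SPM's default mask to drop it, and one person's hole carries into the group map, so inspect each volunteer's mask and mean EPI too. If excluded cortex still has signal, lower the masking threshold and supply an explicit brain mask. Get the anatomical scan without the cap.

Book the other two near habitual bedtime, without afternoon caffeine, and aim for 60 to 90 minutes of scanning. Mild sleep restriction helps if you only have daytime slots. Analyse these completely, from gradient and pulse correction to a spindle-onset GLM, checking detections by eye.

I'd recruit once you have about 20 minutes of clean N2 and several dozen spindles per sleeper, with intact coverage. Don't require significant thalamic activation from two people. Budget for 35 to 40 recruits, and add an adaptation session if sleep is poor.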